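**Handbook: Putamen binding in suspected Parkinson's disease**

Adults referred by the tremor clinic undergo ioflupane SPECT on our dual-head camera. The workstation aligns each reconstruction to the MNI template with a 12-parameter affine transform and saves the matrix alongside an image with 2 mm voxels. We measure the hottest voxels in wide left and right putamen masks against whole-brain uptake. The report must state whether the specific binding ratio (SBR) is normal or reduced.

1. Average N = round(1250 × DET^0.6) hottest voxels per side, where DET is the absolute native-to-template affine determinant, in millimeter coordinates. Striatal volume follows roughly intracranial volume^0.4, so alignment leaves small heads with oversized striata. A fixed count would capture only their cores, inflating SBR and possibly concealing disease.
2. Verify that smaller heads give larger DET, because an inverted matrix worsens the error.
3. Report the lower side's SBR, calculated as (mean / reference) − 1, against rebuilt normal limits, because scaling lowers normal values by about 10%.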